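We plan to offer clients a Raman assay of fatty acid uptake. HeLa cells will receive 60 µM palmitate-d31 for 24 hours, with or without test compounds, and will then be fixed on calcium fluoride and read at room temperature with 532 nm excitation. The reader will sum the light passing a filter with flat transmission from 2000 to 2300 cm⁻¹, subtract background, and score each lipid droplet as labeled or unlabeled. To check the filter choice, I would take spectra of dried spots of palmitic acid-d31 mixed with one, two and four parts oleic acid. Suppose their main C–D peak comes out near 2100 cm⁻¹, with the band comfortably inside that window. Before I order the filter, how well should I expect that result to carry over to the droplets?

My first concern is that a dried spot is a different material from a lipid droplet. Palmitic acid can crystallize apart from oleic acid, so all three mixtures might really be reporting the same solid. In cells, the label will mostly be esterified into triglycerides, with chains that may be more disordered.

Could that move the signal out of the filter? Packing and melting change C–D band shapes and shift the peaks by several to perhaps a few tens of wavenumbers. A peak at 2100 cm⁻¹ has 2100 − 2000 = 100 cm⁻¹ of room below and 2300 − 2100 = 200 cm⁻¹ above, and its companion stretches near 2200 cm⁻¹ also fit. I would worry if the reader used a narrow line or a peak ratio, but it sums across a flat window, so redistribution within that window hardly matters.

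Next I consider metabolism. Esterification and elongation leave the deuterated chain's stretching frequencies much the same, while desaturation produces vinylic C–D stretches near 2250 cm⁻¹, still inside. Fixation and reading at room temperature may alter packing, which the same margins cover.

I also wonder what else could pass the filter. Native lipids have essentially no bands there. A test compound with a nitrile, an alkyne or fluorescence could contribute, but that is a question about the particular compound and does not change where the label appears. The spots won't predict droplet brightness either, though 60 µM for 24 hours should give substantial labeling, and a labeled or unlabeled call doesn't require matching their intensity.

I expect the band position to carry over well, with small changes in shape that stay inside the window, and I am highly confident of that. If the spots look as described, I would order the filter.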